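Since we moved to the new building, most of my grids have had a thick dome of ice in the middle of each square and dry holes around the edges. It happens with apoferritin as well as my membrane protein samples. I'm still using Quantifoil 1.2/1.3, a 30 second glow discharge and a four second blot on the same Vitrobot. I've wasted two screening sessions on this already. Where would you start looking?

Start with the glow discharger. A dome in each square with dry edges usually means the grid is still hydrophobic, so the sample beads up instead of spreading. Since apoferritin does it too, your samples are unlikely to be at fault. The same 30 seconds can give a much weaker treatment after a move.

I would check these in order:

- The discharge may be weak or set incorrectly. Look for a steady purple glow and check the current, pressure and polarity. On an easiGlow, typical settings are 15 mA, 0.39 mbar air and negative polarity for 30 to 60 seconds. If pumping is slow, reseat the seal and hoses.
- The grids may be losing their charge or picking up oil. Freeze within 15 minutes of treatment, especially if the discharger is now farther away. Clean the chamber, check for pump oil or shared amylamine use, and open a fresh box of grids.
- Blotting conditions may have changed, though this fits less well. Use fresh filter paper, confirm that the humidifier mists and reaches 95 to 100%, and check pad alignment, since transport can shift the effective blot force.

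To tell these apart without a microscope, put 3 µL of buffer on an untreated grid, one treated as usual, and one treated in another lab's working unit. The drop should spread flat after treatment. If only the borrowed unit achieves that, yours needs attention. If neither does, suspect the grids. If both do, move on to the Vitrobot.

For the next session, freeze only apoferritin, keeping your four second blot. Make duplicate grids with 30, 60 and 90 seconds of discharge, carbon side up, plus a pair from the other unit. Low magnification atlases are enough to judge them. If you need data before yours is fixed, keep borrowing that unit or use a plasma cleaner with a recipe established for holey carbon.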